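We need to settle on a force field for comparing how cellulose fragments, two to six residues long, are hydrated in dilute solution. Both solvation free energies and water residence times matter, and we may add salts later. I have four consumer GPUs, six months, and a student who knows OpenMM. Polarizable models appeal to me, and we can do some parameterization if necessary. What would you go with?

I'd use the CHARMM Drude carbohydrate force field with SWM4-NDP water, keeping additive CHARMM36 as an inexpensive baseline. Drude runs in OpenMM and already covers glucose, glycosidic linkages and common ions. Its water also diffuses at about the experimental rate, whereas TIP3P moves over twice as fast and tends to shorten residence times. Expect roughly four times the additive cost.

The main risk is the free energy setup, since standard alchemical tools may not handle Drude particles and their screened interactions correctly. I'd organize the work to test that early:

- In month one, build glucose and cellobiose with CHARMM-GUI and check solution densities, diffusion and NMR couplings against experiment. Reproduce a published Drude hydration free energy for a small alcohol, since experimental sugar values are scarce.
- In months two and three, run three replicates of 100 to 200 ns per fragment. Start with a 1 fs step, 298 K, a 1 K Drude thermostat, a 0.2 Å hard wall and 12 to 15 Å of water around the extended chain.
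- In months four and five, calculate free energies using 25 to 35 windows of about 5 ns, in triplicate. Do lengths two, four and six first, since the increment per residue is the most useful comparison. Longer chains may need more windows and enhanced gas-phase sampling.
- Keep month six for reruns and salts, checking ion parameters against osmotic data.

For residence times, save coordinates every 0.1 to 0.5 ps in dedicated runs with weak thermostat coupling, because strong friction distorts water exchange. Use the same shell definition and allowance for brief escapes throughout.

If Drude alchemy isn't working by week six, use CHARMM36 for free energies and keep Drude for dynamics. GLYCAM06 is a reasonable substitute if you already use Amber tools.

AMOEBA is also workable, especially if detailed ion coordination becomes central, but it costs more, so time a six-residue run first. For these dilute fragments, keep the oxygen quadrupoles at their full gas-phase values, undoing Poltype 2's 0.7 scaling if applied. That correction comes from small alcohols, and here it shortens hydrogen-bond lifetimes and weakens hydration by roughly 3 kcal/mol per added residue. Reference free energies are uncertain, so also check diffusion and linkage torsions against experiment. Above about 0.5 mol/kg, full quadrupoles worsen glucose's already slow diffusion.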